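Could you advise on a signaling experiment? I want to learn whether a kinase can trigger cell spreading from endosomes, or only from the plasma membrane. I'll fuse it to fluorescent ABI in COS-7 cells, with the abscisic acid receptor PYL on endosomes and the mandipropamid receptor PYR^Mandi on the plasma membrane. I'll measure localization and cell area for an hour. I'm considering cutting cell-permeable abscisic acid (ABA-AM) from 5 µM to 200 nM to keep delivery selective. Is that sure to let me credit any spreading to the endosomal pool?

No, although it is the right first move. At 5 µM, ABA-AM weakly recruits ABI to PYR^Mandi, so some kinase would reach the plasma membrane and could cause spreading that you would credit to endosomes. At 200 nM, off-target binding in COS-7 cells stays below a tenth of complete binding, but a little kinase may be enough. Your expression levels and hour-long exposure may also shift the usable dose.

Express each anchored receptor separately with the ABI-kinase fusion. Treat each with vehicle, ABA-AM or mandipropamid at your intended doses for the full hour, measuring both recruitment and spreading. Pay most attention to ABA-AM in cells with only PYR^Mandi, where spreading cannot come from recruitment to PYL. If the mismatched treatments resemble vehicle, confirm selective delivery with both receptors present.

If you see a leak, try a lower dose and verify that endosomes still receive enough kinase. If no dose satisfies both needs, use the gibberellin system for endosomes, with the kinase fused to that system's partner. Attribute spreading to endosomes only after these controls pass.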